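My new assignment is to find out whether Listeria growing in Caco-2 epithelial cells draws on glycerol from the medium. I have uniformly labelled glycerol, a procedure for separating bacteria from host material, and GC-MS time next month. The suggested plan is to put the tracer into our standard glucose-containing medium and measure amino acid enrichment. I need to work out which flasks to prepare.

What would I say if nothing labelled? I could not say that the bacteria are unable to use glycerol. In J774A.1 macrophages, Listeria does use supplied glycerol when glucose is absent, yet with only 2.5 mM glucose neither host nor bacterial amino acids pick up the label. I do not know whether that carries over to Caco-2 cells, so I need to find out before choosing a medium.

First, I will grow all the cells with glucose as usual, so that they start out healthy.

Second, just before infection, I will divide the flasks into parallel arms. Both get 20 mM [U-13C3]glycerol. One also gets our standard glucose concentration, and the other gets none, including in subsequent washes. I will add an infection with unlabelled glycerol for the isotope background.

Third, I will harvest everything at six hours and record host viability and bacterial counts. I cannot assume these cells tolerate that long without glucose, and a failing infection could also give me weak labelling.

Fourth, I will process bacterial and host protein separately and compare alanine and aspartate enrichment across the arms.

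That will tell me whether glucose matters here. It might hinder glycerol entry into the host, or its carbon might simply drown out the tracer, but both ideas are untested and my flasks will not distinguish them. Nor would a blank rule out the bacteria eating unlabelled glycerol that the host makes.

I will fix my choices now. If both arms are blank, I will examine the tracer, the assay and the condition of the cells, without dismissing interference. If bacterial labelling is adequate with glucose, the standard medium stays. If it appears only without glucose and the hosts remain viable, I will omit glucose just for the labelling period and describe the finding as glycerol use in glucose-deprived Caco-2 cells.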